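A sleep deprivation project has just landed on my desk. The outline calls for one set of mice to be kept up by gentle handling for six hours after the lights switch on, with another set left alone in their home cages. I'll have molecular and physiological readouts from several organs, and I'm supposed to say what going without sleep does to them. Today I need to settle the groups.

Two freely fed groups could leave me confusing sleep with nutrition. Despite available chow, sleepless mice can come out around 5% lighter, having eaten little extra. Reports conflict between labs, and eating can more than double. How much of the loss is energy remains unsettled.

If ours eat more, I'll match intake or withhold everyone's food. If they lose weight, the first thing to try is an added sleeping group fasted to the same loss, with supplemental feeding as another option. I'll pilot intake and weight, then set the groups accordingly.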